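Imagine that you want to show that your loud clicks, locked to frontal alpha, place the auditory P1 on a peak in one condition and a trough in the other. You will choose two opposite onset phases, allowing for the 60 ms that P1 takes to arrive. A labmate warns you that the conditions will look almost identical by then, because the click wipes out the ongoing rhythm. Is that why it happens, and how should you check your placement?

Your labmate is right about what you will see, provided you use the usual zero-phase filter and Hilbert transform. The means will sit on their targets at onset and be only a few tens of degrees apart at P1. But analyze those very trials causally, using only samples up to the moment in question, and they will be close to opposite.

Your labmate is too confident about the reason. A zero-phase filter reaches into the future, and just beyond P1 lies a large evoked response that both conditions share. The leading suspect is that this response bleeds backward and drags both estimates toward one angle. Still, the click could truly reset alpha, with the causal estimate taking a while to catch up. The disagreement alone cannot choose between those accounts.

So here is what you do. First, take your zero-phase angles at onset and at P1. Next, go back to the raw data and cut two windows per trial, one ending at each time. Fourier transform each window, set the negative frequencies to zero, and double the positive ones. Multiply by the complex response of a causal band-pass running from 0.75 to 1.25 times that listener's alpha frequency. Transform back and read the angle of the last sample. That is the endpoint-corrected Hilbert transform. Finally, compute each condition's circular mean, and compare the separations for both methods at both times.

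You will be tempted to call the causal result your proof, since it gives the separation you hoped for. Giving the hoped-for answer does not make it the more accurate method. What you can verify is that the clicks began at the intended phases. Where P1 fell on the underlying rhythm remains an inference.

If both onset estimates match your targets, leave the controller alone and keep the trials. Write that the clicks were timed to place P1 at predicted peaks and troughs, and show both sets of P1 phases with their methods named.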